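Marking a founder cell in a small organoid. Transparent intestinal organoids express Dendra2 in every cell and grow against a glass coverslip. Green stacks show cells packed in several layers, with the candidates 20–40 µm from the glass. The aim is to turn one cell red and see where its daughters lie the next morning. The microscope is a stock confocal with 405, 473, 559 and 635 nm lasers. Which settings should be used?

Use primed conversion, illuminating with blue and red together, because 405 nm light also marks cells above and below your target. Through an NA 1.30 objective, deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample, about 1:500. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel for several seconds to a minute. No beam-separating optics are needed. Expect a converted zone roughly 4–8 µm thick, widening with depth. That estimate comes from gels, so confirm one red cell in side views.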